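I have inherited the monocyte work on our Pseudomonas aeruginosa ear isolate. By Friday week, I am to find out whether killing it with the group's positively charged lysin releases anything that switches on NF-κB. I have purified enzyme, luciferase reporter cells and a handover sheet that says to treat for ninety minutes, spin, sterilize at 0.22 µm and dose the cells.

That sterilizing step worries me with a positively charged enzyme. It might clump the bacterial debris, and I could throw away my whole signal with the filter. I will dose the cells with unfiltered supernatant instead. First I need a treatment that leaves no colonies when I neutralize the lysin, plate 100 µL and incubate at least overnight at 37°C. Clumping is only a hypothesis, and our enzyme may behave differently, so I will run a filtered aliquot in neighbouring wells. If that reads lower, Friday's answer comes from the unfiltered wells.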